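Jelly clings to the central band of a dissected fish retina, just where its nerve cells are most crowded. The covered cells take up little stain and escape counting, which probably makes a continuous band look broken. Counts at the clean edges remain reassuringly normal.

A chemical aimed at the inner face of a cell's transporter can likewise seem weak, even in great excess, because the membrane holds it back. Sufficient detergent reveals its full effect. Both measurements fall short wherever the reagent cannot go.

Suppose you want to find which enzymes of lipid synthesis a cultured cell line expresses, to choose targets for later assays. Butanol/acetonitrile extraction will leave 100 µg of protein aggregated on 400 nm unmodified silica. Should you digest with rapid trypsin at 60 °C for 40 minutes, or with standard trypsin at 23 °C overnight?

Detection again depends on penetrating a mass of material, whose buried contents may be overlooked.

| Part | Retina | Transporter | Beads |
|---|---|---|---|
| Agent | Stain | Chemical probe | Trypsin |
| Obstacle | Jelly | Membrane | Possibly the aggregate |
| False comfort | Normal edges | Excess reagent | Few missed cleavages |
| Error | Cells missed | Effect understated | Enzymes missed |

You could therefore drop a target that the cells do express. The obstacle on the beads is unproven, and the analogies cannot tell you which digest works better.

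In practice, the rapid protocol identifies about 25–30% more proteins. The overnight digest has fewer missed cleavages, but that figure says nothing about protein still on the beads. Choose the rapid protocol in full: 100 µL of rapid buffer containing 5 mM TCEP and 20 mM chloroacetamide, 10 µg of heat-stable trypsin, and 40 minutes of shaking at 60 °C. Assess it by identifications and sequence coverage.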